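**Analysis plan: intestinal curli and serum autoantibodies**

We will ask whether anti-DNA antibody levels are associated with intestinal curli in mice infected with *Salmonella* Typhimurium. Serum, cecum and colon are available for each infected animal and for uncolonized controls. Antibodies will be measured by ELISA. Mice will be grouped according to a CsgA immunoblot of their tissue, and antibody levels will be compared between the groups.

The comparison depends on how mice are assigned to groups. Infected colon given one formic acid treatment leaves anti-curli signal in the gel well, even when purified curli resolve into subunits. Scoring only the monomer after that preparation could place curli-bearing mice in the negative group and distort the association.

For each tissue, 50 mg of powder will be boiled in SDS sample buffer, pelleted and washed twice with water. The pellet will undergo three cycles, each comprising 500 µL of 90% formic acid added in a fume hood, 1 hour at −80°C and 24 hours of lyophilization. Extracts will be loaded unboiled, and gels will be transferred with their wells. Each blot will carry acid-treated purified curli and identically extracted uncolonized tissue.

Mice with CsgA monomer or dimer in either tissue will be classed as "CsgA detected." Those with signal only in the wells will be listed separately as inconclusive, and the remainder will be classed as "CsgA not detected." Because a blank result does not exclude curli, we will state the finding as the association between antibody level and detectable CsgA.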